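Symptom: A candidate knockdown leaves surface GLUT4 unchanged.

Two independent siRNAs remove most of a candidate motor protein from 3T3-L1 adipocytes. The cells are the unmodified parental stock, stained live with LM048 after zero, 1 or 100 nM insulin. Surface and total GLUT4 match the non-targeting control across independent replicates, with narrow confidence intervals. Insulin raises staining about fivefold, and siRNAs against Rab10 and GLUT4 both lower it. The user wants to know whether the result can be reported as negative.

Action: Report it as negative under the conditions tested.

An unchanged signal needs extra scrutiny when it comes from an added, tagged copy of GLUT4. Such reporters can localise and respond to insulin normally while missing knockdown effects on the native protein. They call for a comparison with parental cells across a panel of knockdowns, using transferrin receptor as a control cargo.

Here the cells are unmodified, and LM048 detects their own GLUT4. The experiment already measures the transporter of interest, so there is no reporter to qualify and no second line to compare.

Proceed with the ordinary analysis. Divide each knockdown signal by the non-targeting signal at the same insulin dose, and give the ratios with confidence intervals and the extent of depletion. Include the GLUT4 siRNA as evidence of antibody specificity and the Rab10 siRNA as evidence that the assay detects a trafficking defect. State that this degree of depletion did not detectably alter surface GLUT4. As with any knockdown, residual protein or a redundant partner remains possible and can be pursued if the candidate warrants it.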